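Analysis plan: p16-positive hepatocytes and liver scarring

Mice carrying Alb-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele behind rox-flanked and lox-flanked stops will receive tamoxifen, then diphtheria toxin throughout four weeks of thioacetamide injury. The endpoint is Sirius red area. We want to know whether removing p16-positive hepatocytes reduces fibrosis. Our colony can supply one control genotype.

We will compare triple-allele mice with Alb-DreERT2;DTR littermates given identical tamoxifen, toxin and thioacetamide. Dre removes its stop throughout the hepatocyte lineage, so slight read-through of the remaining stop could let repeated toxin cause fibrosis without Cre. The obvious control, p16-CreERT2;DTR, would escape that damage, making helpful ablation look weaker or neutral ablation look harmful. Evidence for this leak is limited, so we will first check Alb-DreERT2;DTR mice for damage after tamoxifen, with and without toxin, omitting thioacetamide. We will report that the p16 knock-in and Cre effects remain unmatched.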